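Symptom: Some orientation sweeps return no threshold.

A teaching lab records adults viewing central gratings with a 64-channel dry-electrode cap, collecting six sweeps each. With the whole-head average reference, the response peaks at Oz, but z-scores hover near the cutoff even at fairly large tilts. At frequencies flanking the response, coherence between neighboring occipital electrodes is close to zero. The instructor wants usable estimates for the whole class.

Diagnosis: Low z-scores sometimes arise because a compact Oz response sits on background activity common to the posterior electrodes. The whole-head average leaves that background behind, and referencing to the mean of Oz, O1, O2, POz and Iz can remove more noise than signal.

Here, however, the near-zero coherence shows that neighboring electrodes have essentially independent noise. There is almost nothing shared to cancel. A local reference would subtract part of the response while mixing in the neighbors' noise.

Action: Retain the whole-head average and treat this as an ordinary recording-quality problem. Reseat the electrodes through the hair, check their contact, repair bad channels and reject trials with artifacts. Collect more sweeps and average their waveforms before the Fourier transform. Four times as many trials should roughly halve random noise amplitude.

Then score as usual. Going from large tilts to small, find the last nonsignificant step for which at least three of the previous four exceed z = 2.33. If none qualifies, report the threshold as missing.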